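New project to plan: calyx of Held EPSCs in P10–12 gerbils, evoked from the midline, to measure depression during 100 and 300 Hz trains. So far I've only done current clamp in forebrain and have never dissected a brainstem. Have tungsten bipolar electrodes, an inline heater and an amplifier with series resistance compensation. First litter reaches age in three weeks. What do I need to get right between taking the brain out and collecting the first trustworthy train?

The two things that matter most are keeping the crossing axons intact and clamping a current of several nanoamps. Practice on spare pups now.

Remove the brain into cold, low-calcium saline, cutting the cranial nerves so they don't tug on the ventral brainstem. Cut symmetrical 200 µm transverse slices around the level of the seventh nerve, and recover at 35°C for 30 to 45 minutes. Place the bipolar electrode over the trapezoid body at the midline. Screen MNTB cells extracellularly for a presynaptic spike followed by a postsynaptic one, which saves patching disconnected cells. If few respond, move the stimulator closer or adjust your blocking angle.

Record at 35 to 37°C so axons follow 300 Hz, with 1.2 mM calcium for physiological release or 2 mM for comparison with older work. Use 2 to 3 MΩ pipettes and a cesium internal with 5 mM QX-314, and block glycine, GABA-A and NMDA receptors. Keep series resistance below about 6 MΩ, compensate at least 80%, and correct the remainder offline. Adding 1 to 2 mM kynurenate reduces clamp error, receptor saturation and desensitization.

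Use 0.1 ms pulses at 1.5 to 2 times threshold, with 20 to 50 per train and 30 seconds between trains. Trust the data when the EPSC is all-or-none, every stimulus succeeds and the first response recovers between trains. Sudden dropouts usually mean axonal failure.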